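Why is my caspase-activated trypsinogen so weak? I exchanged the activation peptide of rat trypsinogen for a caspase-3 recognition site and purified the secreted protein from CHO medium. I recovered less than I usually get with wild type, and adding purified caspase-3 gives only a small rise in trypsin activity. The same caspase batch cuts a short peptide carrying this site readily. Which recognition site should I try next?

Put the whole native propeptide back, upstream of the site you already have. The order should be signal peptide, acidic propeptide, caspase site, and mature trypsin, with any tag at the C-terminus. Position the cut to release trypsin's exact mature N-terminus, and the propeptide will leave with it.

A straight exchange treats the propeptide as nothing more than a cleavage site, but it can also govern how much activatable enzyme cells produce. Without it, you may get less protein and only around a quarter of the activity. Having both symptoms points toward the scaffold.

Make both versions in parallel, and compare yield separately from activity per milligram. Run time courses with and without caspase, then calculate activated Vmax divided by untreated Vmax at the plateau. Verify processing by immunoblotting and N-terminal sequencing.

Support for this layout comes from activation by prostate-specific antigen, so your comparison will show whether it carries over to caspase. Keep enterokinase out, since it can still trigger the restored construct. Consider other sites only if that construct also disappoints.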